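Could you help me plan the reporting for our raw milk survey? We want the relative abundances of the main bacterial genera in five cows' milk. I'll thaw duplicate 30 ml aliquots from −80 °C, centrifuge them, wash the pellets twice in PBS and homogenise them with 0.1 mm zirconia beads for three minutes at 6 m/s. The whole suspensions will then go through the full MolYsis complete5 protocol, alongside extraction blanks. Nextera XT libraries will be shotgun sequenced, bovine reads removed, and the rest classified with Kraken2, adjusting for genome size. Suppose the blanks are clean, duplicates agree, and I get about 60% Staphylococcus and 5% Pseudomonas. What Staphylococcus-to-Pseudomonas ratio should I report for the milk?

MolYsis lyses host cells and digests exposed DNA, so it only preserves DNA inside intact bacteria. Your three minutes of bead beating comes first and will rupture many bacteria, on top of any freezing damage. Their DNA will then be destroyed too. Gram-negative Pseudomonas generally breaks more easily than thick-walled Staphylococcus, so the ratio is probably inflated, by an unknown and potentially large factor. Clean blanks and matching duplicates cannot reveal this consistent loss.

Move bead beating after DNase treatment and inactivation, preferably use fresh milk, and check recovery against an undepleted aliquot. Your reads give 12:1, but you should not report that as the milk's ratio, which requires re-extraction.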